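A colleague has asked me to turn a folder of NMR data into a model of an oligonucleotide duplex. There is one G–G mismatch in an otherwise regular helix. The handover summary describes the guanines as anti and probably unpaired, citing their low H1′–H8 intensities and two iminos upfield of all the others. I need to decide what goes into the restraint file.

Mismatched guanines often flip between syn–anti and anti–syn, and that flipping can smear out the very NOE that would reveal syn. So I cannot accept anti on low intensity alone. Nor does upfield mean unpaired, since an imino bonded to a carbonyl appears there too.

My first guess should be an interconverting Hoogsteen pair, with the anti base's imino on O6, its amino on N7, and the syn imino left free. I'll inspect the aromatic linewidths and keep broadened peaks out of my distance list.

What would convince me? I need a sample that stays in one orientation. Putting N1-methylguanosine on one side should provide it, because the methyl is tolerated only where the imino was unused. Then I'll measure carbon shifts, looking for that residue's C8 to sit around 4 ppm downfield of the anti guanines, backed by an H1′–H8 NOE rivaling cytosine H5–H6.

The methyl could also force the answer, so I'll check that it removes the exposed imino and leaves the others almost unchanged. If so, I'll write two restraint files, one per orientation.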